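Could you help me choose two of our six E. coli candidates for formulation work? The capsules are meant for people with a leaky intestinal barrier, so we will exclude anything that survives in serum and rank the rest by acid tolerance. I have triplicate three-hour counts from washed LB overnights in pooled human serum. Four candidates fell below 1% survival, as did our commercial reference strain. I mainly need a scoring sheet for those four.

Settle the exclusion step before scoring anything. LB can make a strain look serum-sensitive even though it multiplies in serum after growth in minimal medium. The shift differs among strains, so your present counts cannot be corrected by a common factor.

1. Grow the four candidates, the reference and a resistant control in LB and in M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Wash the starters first and match growth phase. The reference may itself prove resistant after M9.
2. Wash and adjust to about 10⁶ CFU/mL. Promptly mix one volume with nine volumes of normal or heat-inactivated serum.
3. Count at zero, one and three hours on several days, and calculate F = CFU(t)/CFU(0), allowing values above one.
4. Apply your exclusion rule to the higher normal-serum F from the two media, then rank the remainder by acid tolerance.

Before committing, try to test the finalists directly from the feces of singly colonized mice, without culturing. Such cells tend to resemble M9 cultures, but the evidence covers few strains.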